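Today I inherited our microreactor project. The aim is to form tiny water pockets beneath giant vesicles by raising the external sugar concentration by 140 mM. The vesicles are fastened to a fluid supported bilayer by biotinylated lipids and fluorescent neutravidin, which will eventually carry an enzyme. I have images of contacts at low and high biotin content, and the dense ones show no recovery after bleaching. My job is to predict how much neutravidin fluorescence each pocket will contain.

It would be easy to multiply pocket area by the resting brightness, as though bonds snapped and left their protein behind. But bleaching reports only thermal shuffling. A swelling pocket stretches bonds, creating a steep chemical potential gradient that sweeps them intact into the surrounding contact. I should predict almost no neutravidin in the pockets, which is bad news for our enzyme carrier.

Will pockets form at all? The pressure jump must exceed about c√(k·kBT), with c the bond density, k the stiffness and kBT the thermal energy. For this linker, 140 mM should suffice.

More biotin will not hold the protein in place, because even a nearly saturated layer yields. Crowding slows solute and water in the gap, so I would just get smaller dark pockets nearer the edge.

I will record lipid and protein separately as the sugar arrives and see whether domes coincide with holes. Bond conservation rests on few vesicles, so I will also check that the summed protein signal holds steady after background and fading corrections. This forecast covers only early opening, since pockets may later bud.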